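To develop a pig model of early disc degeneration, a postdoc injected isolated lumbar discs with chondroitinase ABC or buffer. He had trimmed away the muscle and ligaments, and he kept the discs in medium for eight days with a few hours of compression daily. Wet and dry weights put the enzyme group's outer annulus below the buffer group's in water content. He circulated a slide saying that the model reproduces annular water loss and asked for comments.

Water loss means a fall from the starting value, and he has not measured that value. Trimmed outer annulus can absorb medium during unloaded periods. If the buffer discs swelled and the enzyme discs did not, he would see this gap without any dehydration.

The essential addition is a day 0 group from the same pigs. Evidence for the swelling is thin, comes from cattle discs and is mixed across labs, so he needs to check it in his own system.

1. Run a pilot comparing fresh discs with cultured buffer discs. Use it to estimate swelling and sample size, and fix a margin for a negligible difference before the main experiment.

2. Randomize each pig's discs to day 0, buffer and enzyme. Sample day 0 discs on the day of dissection. Standardize washing, which can itself add water.

3. Harvest both cultured groups at the same point in the compression cycle.

4. Collect about 50 mg each of outer annulus, inner annulus and nucleus separately, since swelling may affect only the outer region.

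5. Weigh at once, freeze-dry to constant mass, and compute water (%) = 100 × (wet − dry)/wet.

6. Estimate buffer minus day 0, enzyme minus day 0, and enzyme minus buffer by region. Include pig in the model and adjust the confidence intervals for multiple comparisons.

7. Assay glycosaminoglycan in dried tissue and medium, because a water gap does not establish local digestion.

His slide is supported if enzyme tissue lies below day 0. If buffer tissue also lies above day 0, he should report both contributions. If buffer tissue rose and the interval for enzyme minus day 0 fits inside his margin, the slide should say that treated discs lacked culture-associated swelling. That would not show that the enzyme protected them.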